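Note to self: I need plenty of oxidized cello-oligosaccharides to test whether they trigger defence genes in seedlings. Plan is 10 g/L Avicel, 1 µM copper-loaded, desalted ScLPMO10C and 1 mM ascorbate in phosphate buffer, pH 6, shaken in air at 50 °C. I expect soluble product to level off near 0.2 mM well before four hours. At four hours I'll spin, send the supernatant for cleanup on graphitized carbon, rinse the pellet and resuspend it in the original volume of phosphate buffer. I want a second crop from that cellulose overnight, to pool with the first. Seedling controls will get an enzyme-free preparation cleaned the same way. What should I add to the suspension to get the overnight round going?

Avicel at 10 g/L contains about 60 mM glucose units. A soluble yield of 0.2 mM, at roughly four units per oligomer, removes just over 1% of it. Exhaustion of accessible cellulose therefore seems unlikely, and washing will remove any soluble inhibitor.

The rinse also removes ascorbate, so that must be replaced. Much of the enzyme should stay on the pellet through its cellulose-binding module, which makes ascorbate alone tempting. However, that module can hold on even when the catalytic site is destroyed, so the reason for the plateau matters.

Each ascorbate can supply roughly one peroxide, and hence about one cleavage. Even if half the oxidized ends remain insoluble, the expected crop accounts for only 0.4 mM of the 1 mM supplied. Shaking should replenish oxygen. With desalted enzyme and little free copper, I would expect peroxide production of a few micromolar per minute at most, so the ascorbate should last five hours or longer. An early plateau at low yield fits poorly with healthy enzyme simply running out of fuel.

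At 50 °C, faster peroxide formation and weaker substrate binding favour oxidative damage to the copper site. Damaged enzyme releases copper, which accelerates ascorbate oxidation and peroxide formation, damaging more enzyme. That feedback could exhaust both ascorbate and active enzyme before the spin. Adding copper would not repair oxidized histidines, and adding peroxide would threaten any survivors. Fresh enzyme may eventually suffer the same fate, so overnight incubation need not give a larger crop.

I will add fresh copper-loaded, desalted ScLPMO10C to 1 µM, allow about half an hour for binding, and then add fresh ascorbate to 1 mM. I am fairly confident that both are needed, although inactivation remains an inference. Before pooling, I will measure soluble oxidized product at the start and end of the second round to confirm that a new crop formed.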